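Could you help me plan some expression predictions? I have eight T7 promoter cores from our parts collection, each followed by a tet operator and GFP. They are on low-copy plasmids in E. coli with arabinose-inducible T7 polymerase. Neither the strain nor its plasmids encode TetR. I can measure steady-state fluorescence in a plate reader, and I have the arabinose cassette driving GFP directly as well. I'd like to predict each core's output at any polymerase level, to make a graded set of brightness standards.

Readings like yours arise as polymerase binds a core and transcribes the reporter. Output climbs with polymerase level and then saturates, on top of a background from the cells and any host transcription.

When a repressor holds down a T7 promoter, there is also a residual leak proportional to polymerase level divided by the core's activation constant. That needs its own term if you want to predict off states across cores. Your cells have no TetR, however, so the operator is unoccupied and there is no repressed state to predict. The usual activation curve is right:

G = β + αx^m/(1 + x^m), with x = T/K_A.

1. Calibrate relative polymerase level T at each arabinose concentration, using the cassette that drives GFP directly and subtracting autofluorescence. Keep the medium and growth phase the same throughout.

2. Measure all eight constructs in a matched strain without polymerase. An operator or its junction with a core can create a host promoter. Redesign any such construct, or add its measured activity to its background β.

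3. Titrate polymerase on one reference core, from near background to saturation. Fit the maximum α, β, the activation constant K_A and the exponent m. Leave m free, since a value somewhat above 1 can suit T7 better.

4. Measure the other seven cores at a subsaturating polymerase level, because saturated cores look alike. For each, calculate f = (G − β)/α, then x = [f/(1 − f)]^(1/m), and finally K_A = T/x.

5. Predict the remaining conditions with shared α and m and each core's own K_A.

6. Check a strong and a weak core at a second polymerase level. Compare predictions and measurements on a log scale so that errors in the dim standards stay visible.

Then choose the combinations that give the brightness spacing you want. You need no repressor titration or leak coefficient.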